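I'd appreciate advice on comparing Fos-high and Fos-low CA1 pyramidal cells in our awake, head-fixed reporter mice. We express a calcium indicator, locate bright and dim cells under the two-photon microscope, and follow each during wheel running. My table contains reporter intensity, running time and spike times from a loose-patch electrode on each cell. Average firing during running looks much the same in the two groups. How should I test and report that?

Spike times like yours arise when an electrode picks up the current from each action potential, so a clean recording counts spikes regardless of how much fluorescence they produce.

That settles the main concern with Fos reporter comparisons. When rates are inferred from calcium, Fos-high CA1 cells are probably undercounted, because in slices they show smaller transients per spike despite similar time courses and intrinsic properties. An apparent match would then suggest more firing, or another firing pattern. Your counts come from the loose-patch electrode, so you can take them at face value.

Proceed with the standard analysis. Confirm that spikes stand clear of the noise and that each recording is stable. Divide each cell's spike count during running by its running time. Compare the groups with a mixed model that includes mouse as a random effect, and report the difference with its confidence interval. If that interval excludes differences you would care about, state that firing rates were similar. No optical calibration or correction is needed.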